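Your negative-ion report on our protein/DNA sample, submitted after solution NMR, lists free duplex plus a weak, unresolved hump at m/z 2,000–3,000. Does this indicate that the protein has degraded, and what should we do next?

No, this does not by itself indicate degradation, which usually gives discrete smaller species. The hump more likely reflects protein or complex carrying residual NMR salts, and negative mode favours free DNA. Leftover D₂O, especially well above the usual 5 to 10%, can also suppress protein signal in negative mode, probably by increasing sodium adduction.

Exchange an aliquot into 150 to 200 mM ammonium acetate in H₂O near pH 7 using two successive desalting spin columns, which removes both salts and D₂O. About 30 µL at 10 µM is enough for us to rerun it in positive mode. If the hump persists, dialyse overnight.

To test degradation directly, run SDS-PAGE beside the original protein, or request denaturing LC-MS to catch small truncations. If the protein is intact but the complex is still missing, check for precipitation and excess DNA. Please send the NMR buffer recipe, including the D₂O percentage, and any isotope labelling, since labels change the expected mass.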